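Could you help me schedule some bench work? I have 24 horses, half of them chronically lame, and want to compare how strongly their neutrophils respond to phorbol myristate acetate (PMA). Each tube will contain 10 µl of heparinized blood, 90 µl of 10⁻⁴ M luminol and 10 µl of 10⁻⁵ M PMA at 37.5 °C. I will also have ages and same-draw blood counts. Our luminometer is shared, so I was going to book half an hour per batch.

Most people would book that half hour, because blood from pigs, badgers and several other mammals is brightest after 10–15 minutes. In your mixture, which contains about 0.9 µM PMA, expect horse blood to be brightest around 50–60 minutes. You would see only the climb and could mistake a delayed response for a feeble one.

Book two hours per batch instead, and take readings at 5-minute intervals for no less than 90 minutes. Get the tubes started within 30 minutes of drawing blood, shield them from light, and pair each with a control containing buffer in place of PMA.

Try a few horses before fixing the schedule, since the equine timing has little evidence behind it, particularly in healthy animals. Every trace should be falling by the end. If its highest value is among the last few, run longer.

Specify your main analysis now. Divide the readings by neutrophil count, then compare entire curves in a mixed model with a random horse intercept and autoregressive errors, checking age by AIC. Keep peak and area secondary.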